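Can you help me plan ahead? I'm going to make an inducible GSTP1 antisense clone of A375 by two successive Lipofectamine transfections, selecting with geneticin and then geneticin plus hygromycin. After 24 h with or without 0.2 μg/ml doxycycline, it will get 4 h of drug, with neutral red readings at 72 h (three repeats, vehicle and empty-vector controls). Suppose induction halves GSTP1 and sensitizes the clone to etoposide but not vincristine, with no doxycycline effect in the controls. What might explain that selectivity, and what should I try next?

Two rounds of transfection and selection could leave a clone with different glutathione levels, efflux activity or drug sensitivity from parental A375. However, the comparison is between the same clone with and without induction, so that history is shared and cannot itself create the shift. It could influence the size of the response, but erasing a vincristine effect would require something like dominant GSTP1-independent efflux. Geneticin and hygromycin resistance rely on enzymes that inactivate those antibiotics, giving little reason to expect this. Clonal variation mainly limits generalization.

Doxycycline exposure does differ between arms, but the dose is low and the unaffected empty-vector controls argue against a direct effect.

The likeliest reading is therefore real, drug-selective protection by GSTP1 in this clone. Etoposide causes topoisomerase II-mediated DNA breaks and can form reactive quinone metabolites, so GSTP1 could protect through glutathione-dependent detoxification, cooperation with MRP1 export, or restraint of JNK signalling. Vincristine binds tubulin and is not an established GSTP1 conjugation substrate, so the remaining half of the enzyme may suffice, or GSTP1 may be irrelevant to it.

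The next step is to confirm the pattern in a second clone or with independent knockdown in parental cells, and to rescue it with antisense-resistant GSTP1. Comparing wild-type and catalytically inactive rescue would test whether enzyme activity is needed. Etoposide accumulation, γH2AX and JNK activation, with glutathione depletion or MRP1 inhibition, would then help separate altered drug handling from altered death signalling. A deeper knockdown would show whether vincristine simply has a higher threshold.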